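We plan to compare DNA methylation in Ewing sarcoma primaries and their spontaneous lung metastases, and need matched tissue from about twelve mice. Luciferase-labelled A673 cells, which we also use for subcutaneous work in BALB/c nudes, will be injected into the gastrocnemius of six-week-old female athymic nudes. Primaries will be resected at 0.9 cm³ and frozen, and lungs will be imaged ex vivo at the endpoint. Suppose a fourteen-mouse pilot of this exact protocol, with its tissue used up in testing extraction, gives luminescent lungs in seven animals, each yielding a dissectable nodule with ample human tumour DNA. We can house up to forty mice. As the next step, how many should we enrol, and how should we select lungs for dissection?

Seven of fourteen pilot mice gave what you need, a luminescent lung with a dissectable nodule and ample human DNA. At that rate, twenty-four mice would yield twelve pairs on average, but you would fall short about four times in ten.

Before adding a margin, ask whether the pilot could be misleading. Nude mice retain natural killer cells, which can suppress metastasis, so a more immunodeficient strain is tempting. Yet this exact protocol has already worked in nudes, and switching would discard your best estimate of yield. Your subcutaneous work does not alter that estimate, since the pilot used the intramuscular site. Likewise, resection at 0.9 cm³ evidently leaves enough time for seeding.

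Could luminescence pick out lungs containing only scattered cells, too few for methylation analysis? In principle it could, but all seven positive lungs gave usable nodules. Dark lungs might conceal tiny deposits, but these are unlikely to supply enough DNA. Screening everything by histology would consume tissue to solve a problem you have not encountered.

What remains is sampling uncertainty. The pilot tissue is gone, so all twelve pairs must come from the new cohort. If the true rate is one half, thirty mice give about a 90 percent chance of success, and thirty-six give nearly 99 percent. However, fourteen animals fix the rate only loosely. At a quite plausible 40 percent, thirty mice succeed only a little over half the time, while thirty-six succeed about five times in six. That protection justifies six more animals, with diminishing returns thereafter.

Enrol thirty-six mice under the unchanged protocol, freezing every primary under its animal's identity. Select lungs by ex vivo luminescence, using the pilot's imaging settings and threshold, and dissect the nodules from the positive ones. I would expect around eighteen matched pairs. Allowing for the small pilot, I put your chance of getting at least twelve at roughly nine in ten.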